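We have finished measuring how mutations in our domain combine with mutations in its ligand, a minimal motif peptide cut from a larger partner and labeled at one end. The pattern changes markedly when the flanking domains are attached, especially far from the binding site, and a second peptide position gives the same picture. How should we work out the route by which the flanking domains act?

Your patterns arise from protein, peptide and label together, and both positions share that short peptide. A longer one can abolish distant couplings and bring the patterns closer without changing affinity. Evidence on how commonly is sparse, so check before tracing routes.

Repeat your key cycles, plus near-zero controls, in both constructs with a natively extended peptide. At each length, subtract isolated from multidomain couplings, propagating errors. Pursue differences that persist beyond roughly 0.2–0.3 kcal/mol, and describe those that vanish as particular to the short labeled complex.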